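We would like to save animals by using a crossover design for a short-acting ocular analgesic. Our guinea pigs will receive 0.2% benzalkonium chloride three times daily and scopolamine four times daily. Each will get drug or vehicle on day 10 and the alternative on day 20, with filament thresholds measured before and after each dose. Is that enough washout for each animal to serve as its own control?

Move both periods after a day 21 baseline. These corneas are injured and nearly numb around day 10, then turn hypersensitive despite continued dosing. Your periods would sample opposite states, which neither washout nor counterbalancing repairs.

Because the timing evidence is slim, first confirm persistent dryness, largely healed ulcers and edema, and sensitivity above saline controls. Then randomize treatment order within days 22–35, allowing adequate washout and taking a fresh baseline each period. Maintain both inducing agents throughout, with veterinary monitoring and humane endpoints. Accept reduced sensitivity as relief only without corneal worsening.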